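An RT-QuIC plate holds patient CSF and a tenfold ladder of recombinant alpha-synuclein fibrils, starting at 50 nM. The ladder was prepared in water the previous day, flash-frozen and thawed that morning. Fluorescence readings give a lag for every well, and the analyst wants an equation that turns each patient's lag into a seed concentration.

Lag reflects a seed's diluent and freezing history as well as its amount. Write lag = a − b × log10(concentration). A sample lagging Δt behind an equally concentrated standard then gives apparent/true = 10^(−Δt/b).

Freezing water dilutions can hasten them, increasingly with repetition, while CSF dilutions seem stable. Hence Δt increases and estimates fall. Weak standards gain most, so b changes too. Verify this thinly documented effect against unfrozen dilutions.

CSF adds its own shift, of either sign. Therefore calibrate freshly in seed-negative CSF, spike several donors' fluid equally to gauge the spread, and accept approximate answers across donors.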